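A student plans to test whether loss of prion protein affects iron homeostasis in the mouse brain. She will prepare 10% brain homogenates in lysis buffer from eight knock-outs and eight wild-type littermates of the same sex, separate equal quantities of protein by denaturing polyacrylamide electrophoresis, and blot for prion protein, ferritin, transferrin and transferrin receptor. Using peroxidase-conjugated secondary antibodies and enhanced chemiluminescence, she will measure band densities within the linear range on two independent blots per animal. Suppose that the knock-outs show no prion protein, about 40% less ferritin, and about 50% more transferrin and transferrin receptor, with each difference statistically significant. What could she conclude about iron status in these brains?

She could conclude that brains lacking prion protein show a pattern of relative iron deficiency, which supports a role for the protein in maintaining normal brain iron homeostasis.

When available iron in a cell falls, iron regulatory proteins block translation of ferritin mRNA and stabilise transferrin receptor mRNA. Storage capacity therefore falls while uptake capacity rises. About 40% less ferritin with 50% more receptor is just this response, and the increase in transferrin, the iron carrier, fits a greater demand for iron.

Unequal loading cannot reasonably explain the result, because it would move all three bands in the same direction, whereas ferritin moves opposite to the other two. Eight animals per group, matched by litter and sex and measured twice within the linear range, make the comparison sound, and the missing prion protein band confirms the knock-out.

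These markers report the iron that cells sense as available, averaged across the brain. The knock-out brains are thus responding to a shortage, although the percentages describe protein changes and do not measure the amount of iron lost.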